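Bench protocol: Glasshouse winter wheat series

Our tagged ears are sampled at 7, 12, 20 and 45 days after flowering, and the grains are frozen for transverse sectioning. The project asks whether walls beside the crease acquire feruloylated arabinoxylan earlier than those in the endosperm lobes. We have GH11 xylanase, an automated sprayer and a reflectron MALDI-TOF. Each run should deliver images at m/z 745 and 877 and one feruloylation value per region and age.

A quick run with only xylanase would overstate ferulate in the earliest samples and could flatten or reverse the time course. Immature walls release abundant acetylated fragments at 743 and 875, whose M+2 isotopes merge with the weak feruloylated ions. A bright crease might simply be an acetyl-rich crease.

1. **Include a CE6 acetylxylan esterase with the xylanase.** This removes the source of the false signal. Never deacetylate with base, which takes ferulate off too.
2. Incubate a feruloylated standard with the esterase first, to establish that your batch spares ferulate.
3. Exchange both enzymes into water, as salts impair the spectra.
4. Deposit 0.3 µL/mm² of the mixture, initially with about 5 U/mL xylanase, using a fine spray to preserve location. Allow three hours at 40 °C in a moisture-saturated chamber. Lichenase is needed only for β-glucan imaging.
5. **Set the esterase dose on day 7 tissue.** Increase it until the peak series spaced by 42 Da is lost. Keep that dose through day 45, because deacetylation adds to the unmodified fragments in your denominator.
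6. Digest the next section from each grain with xylanase only. It records acetylation and shows whether the middle ages suffer overlap, which cannot be assumed either way.
7. Coat all sections with the same amount of xyloglucan heptasaccharide. This standard matters because young tissue can give nearly ten times the response. Follow with equimolar DHB and dimethylaniline for a uniform matrix.
8. **Inspect spectra before accepting images.** Genuine signal stays at 745 and 877 once 743 and 875 have gone. Where either parent lingers, deduct its calculated M+2 intensity, roughly 10%, and flag small residuals as uncertain.
9. Divide feruloylated by nonferuloylated signal for crease and lobes separately. Unequal ionization makes this a comparative index only.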